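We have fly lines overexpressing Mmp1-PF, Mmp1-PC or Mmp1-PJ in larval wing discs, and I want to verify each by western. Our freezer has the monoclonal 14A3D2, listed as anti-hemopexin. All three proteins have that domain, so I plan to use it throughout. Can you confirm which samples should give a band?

Expect it to detect PF and PC but miss PJ. Despite the label, its immunogen extends into the spliced tail. Align your translated inserts against that entire immunogen: PF and PC share about 30 residues just beyond the hemopexin domain that PJ lacks. The epitope probably lies there, although proof requires deletion or peptide competition. Anything named PD or PG will also react, being the same protein as PF. Verify PJ with an antibody whose whole immunogen it contains, and include driver-only discs to show endogenous Mmp1.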